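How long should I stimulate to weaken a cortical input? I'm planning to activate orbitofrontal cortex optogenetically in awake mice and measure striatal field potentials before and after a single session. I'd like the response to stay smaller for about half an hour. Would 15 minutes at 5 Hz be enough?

Expect little change. For reasons still unclear, one session of slice-style 5 Hz or theta-burst leaves this response close to control levels in awake mice. Sustained 60 Hz depresses it strongly, though whether the change is synaptic is unsettled.

Outcomes vary among labs, and related protocols succeed in other pathways in awake animals, so verify whichever you choose. Record 30 minutes before and after, and compare each animal's change with time-matched controls given only test pulses. For your goal, deliver two five-minute blocks at 60 Hz, 14 minutes apart.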